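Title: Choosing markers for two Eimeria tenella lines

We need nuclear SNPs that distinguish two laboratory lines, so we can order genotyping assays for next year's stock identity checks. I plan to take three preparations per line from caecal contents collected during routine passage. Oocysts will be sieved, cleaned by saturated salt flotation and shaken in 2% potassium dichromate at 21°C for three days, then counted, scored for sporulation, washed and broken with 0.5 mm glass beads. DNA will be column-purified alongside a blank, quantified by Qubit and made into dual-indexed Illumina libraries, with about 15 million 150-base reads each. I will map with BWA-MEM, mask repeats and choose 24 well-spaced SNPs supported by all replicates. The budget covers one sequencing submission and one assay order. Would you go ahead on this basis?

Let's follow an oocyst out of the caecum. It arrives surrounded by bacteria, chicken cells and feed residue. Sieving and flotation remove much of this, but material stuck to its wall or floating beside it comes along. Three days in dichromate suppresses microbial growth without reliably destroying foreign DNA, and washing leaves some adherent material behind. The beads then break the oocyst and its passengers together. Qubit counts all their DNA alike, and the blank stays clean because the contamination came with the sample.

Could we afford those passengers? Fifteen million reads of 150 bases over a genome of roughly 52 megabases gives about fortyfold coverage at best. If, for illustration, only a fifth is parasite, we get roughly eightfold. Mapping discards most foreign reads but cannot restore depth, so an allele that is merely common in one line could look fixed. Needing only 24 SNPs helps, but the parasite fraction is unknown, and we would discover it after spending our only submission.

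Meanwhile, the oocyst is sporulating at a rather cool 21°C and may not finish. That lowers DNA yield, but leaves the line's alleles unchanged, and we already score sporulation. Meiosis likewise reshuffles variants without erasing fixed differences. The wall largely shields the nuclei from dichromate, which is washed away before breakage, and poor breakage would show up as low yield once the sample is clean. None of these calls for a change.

Would anything we plan to measure tell us that day three is too soon? Counts and sporulation scores describe only the oocysts, so both could be excellent. Foreign DNA would make the Qubit yield look better, and all three replicates would share the same fault. How bad it gets is beyond deduction, but it has been found experimentally that freshly sporulated preparations can give under onefold nuclear coverage at our read count. Several more weeks in dichromate can improve that about tenfold, probably as foreign DNA decays. The evidence is limited, and we cannot assume that bleaching would replace the wait.

Since the assays are for next year, I would delay extraction, keeping the oocysts shaking in 2% dichromate at 21°C until about five weeks after harvest. We also run qPCR on small weekly extracts and commit our single submission once parasite nuclear copies per nanogram level off. We should plan on roughly ninefold coverage per library, using the combined depth of each line's three preparations to judge whether an allele is fixed.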